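You might read a low colony count as proof that a yeast mutant grows badly. With Candida that cannot make trehalose, you could be wrong: the saline used for dilution kills cells, probably osmotically, before they reach the plate.

You might also judge two astrocyte genotypes alike because their calcium peaks match. But washing away serum raises one to the other's level within minutes, probably by removing lipoproteins. Each time, an innocent preliminary alters the cells.

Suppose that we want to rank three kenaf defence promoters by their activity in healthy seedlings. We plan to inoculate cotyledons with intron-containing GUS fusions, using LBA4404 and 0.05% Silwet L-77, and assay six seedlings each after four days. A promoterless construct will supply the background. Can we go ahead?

We too have a preliminary that cells can sense, and cells need not react equally in every comparison. Inoculation is our saline. It may boost the most infection-sensitive promoter, which we would mistake for the strongest in health.

Our grounds for suspicion come from upland cotton. There LBA4404 is the first choice for scarce signal, yielding about ten times as much as GV3101 and four times as much as EHA105. But it and Silwet increase wound-responsive transcription, making EHA105 with 0.01% Tween 20 the compromise when stress matters. That unexplained ranking may fail in kenaf. So first test all three strains with Tween, measure GUS and a wound transcript against untreated seedlings, and choose the gentlest that gives usable signal.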